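Can a step meant to remove rubbish take the specimen too? Oceanographers strain seawater through cartridges to exclude large plankton before collecting bacteria. A cartridge rated at twenty times the bacterial diameter can still remove a third or more of the cells, probably by snagging them among its fibres. Whenever cleanup also acts on the target, the harvest understates the source.

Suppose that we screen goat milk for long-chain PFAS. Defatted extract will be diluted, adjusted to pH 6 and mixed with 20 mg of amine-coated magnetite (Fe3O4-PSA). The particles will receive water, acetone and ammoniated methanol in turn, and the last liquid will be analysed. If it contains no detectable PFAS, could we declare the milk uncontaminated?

We would be judging the whole sample after setting part aside, and any target in that part is counted as absent. The acetone corresponds to the prefilter, and the PFAS to the bacteria. A negative result could therefore clear contaminated milk.

Unlike the filter, this step needn't be made gentler, because it can serve for collection. Weak anion-exchange cartridges hold PFAS through organic washes, but these particles release long-chain PFAS into plain acetone without base, apparently because their hold is partly hydrophobic. The ammoniated methanol probably receives only a remainder.

1. Remove fat before loading, by freezing the extract at −20 °C for an hour and filtering.
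2. Sonicate the loaded particles in 2 mL of acetone for 30 seconds.
3. Check every fraction from spiked control milk, adding labelled standards after elution.
4. Send the samples' acetone for analysis in polypropylene vials without PTFE liners.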